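Can a negative control be too active to be useful? In RNA interference, candidates are compared with an RNA designed to target nothing. That RNA sometimes reduces expression of the reporter being measured, possibly through a short match to a cellular gene. Candidates that also reduce expression are then wrongly cleared.

In infection research, a poorly soluble drug may be injected in DMSO and polyethylene glycol. Mice given these solvents alone can have fewer bacteria and less inflammation, which diminishes the drug's apparent benefit. In both fields, something included only for comparison imitates the effect being sought.

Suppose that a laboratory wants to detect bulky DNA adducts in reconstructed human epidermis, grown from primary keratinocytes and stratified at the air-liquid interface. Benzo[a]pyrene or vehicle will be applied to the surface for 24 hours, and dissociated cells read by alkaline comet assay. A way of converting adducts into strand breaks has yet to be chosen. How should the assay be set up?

Whatever converts the adducts must be applied to the controls too, and a shared step that creates signal unaided leaves less of the scale for the test substance. Hydroxyurea and cytarabine, which stop excision repair after the DNA is cut, are one established option, although skin protocols more often use aphidicolin. Like the control RNA and the solvents, they may shift the baseline, making a genotoxic exposure look safe. An inert substitute would reveal no adducts, however, so the adjustment must be to their dose.

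Bronchial cells tolerate 1 mM hydroxyurea with 10 µM cytarabine as monolayers, but show raised background after air-liquid differentiation. There, 0.25 mM with 2.5 µM still reveals benzo[a]pyrene from about 0.57 µg/cm². This susceptibility is unexplained, and neither figure is assured for skin. Centre a pilot on the lower pair, spanning 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea at a fixed 100:1 ratio, with vehicle and several benzo[a]pyrene doses. Adopt a pair that exposes damage while leaving controls viable and close to inhibitor-free tissue.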